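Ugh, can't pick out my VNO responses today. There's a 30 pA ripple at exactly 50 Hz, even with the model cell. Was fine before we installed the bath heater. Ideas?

That's mains pickup, almost certainly from the heater, through either a ground loop or its cables carrying hum into the cage. With the model cell attached, switch the heater off, then unplug it from the wall and disconnect any lead to the digitiser, then move its cables out of the cage. Watch which step kills the ripple.

If switching off does it, suspect the power supply or heating current. Move the controller well away from the headstage, twist the heater leads together, and try a well-filtered DC supply.

If unplugging does it, a ground loop is likeliest. Put the heater on the amplifier's power strip, leave off the temperature output cable, and ground each item once to a common point. Never remove the mains safety earth.

If moving the cables does it, wrap the heater and thermistor leads in braid or foil, grounded at one end only. If nothing changes, look for a ground wire knocked loose during installation.

Recheck with the bath filled and perfusing, since the solution can carry hum too. To get data today, remove the heater and record at room temperature, keeping those cells separate from any heated ones. A 50 Hz notch filter can rescue slow responses offline, but it distorts spikes and fast currents.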